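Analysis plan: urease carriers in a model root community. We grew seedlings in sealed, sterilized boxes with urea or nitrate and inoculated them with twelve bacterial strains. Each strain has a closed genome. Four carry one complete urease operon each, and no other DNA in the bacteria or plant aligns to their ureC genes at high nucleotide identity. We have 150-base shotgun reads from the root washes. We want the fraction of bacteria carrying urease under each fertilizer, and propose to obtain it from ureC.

A hasty result based on ureC reads per million would confuse a change in carriers with a change in plant DNA content or average genome size. We will therefore normalize to universal single-copy bacterial genes.

A further worry applies to communities of unknown membership. There, short translated reads from proteins with other functions can match a marker, inflating it as much as tenfold or reversing its trend. Several required subunits must then agree in abundance, taxonomy and trend before prevalence is reported. In these boxes, however, every genome is known, nothing else aligns to ureC, and each copy belongs to a complete operon. Counting ureC alone is sufficient, and we will proceed as proposed.

1. We will trim adapters and low-quality ends, using the same settings for every library.

2. We will map reads at high nucleotide identity to the twelve genomes and the plant genome together. Plant reads, including those from organelles, will be discarded, and each remaining read will be counted once.

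3. For each of the four ureC genes, we will divide mapped reads by gene length, and then add the four values. No copy correction is needed because each carrier has one copy.

4. We will do the same for ten universal single-copy genes, summing each across all twelve strains, and take the mean of the ten totals.

5. We will divide the ureC total by that mean to estimate the carrier fraction in each box.

6. We will compare fertilizers using boxes as replicates, and give the difference with a confidence interval. Raw counts will accompany the fractions so that readers can judge counting error.

The report will describe the share of bacteria with the genetic capacity to hydrolyze urea. Any statement about activity would require an enzyme assay.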